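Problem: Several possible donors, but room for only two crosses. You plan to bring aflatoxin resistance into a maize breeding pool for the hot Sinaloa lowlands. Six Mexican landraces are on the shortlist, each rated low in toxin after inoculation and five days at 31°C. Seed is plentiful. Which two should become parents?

Solution: Retest before crossing. Kernels that resist at 31°C can accumulate as much aflatoxin as a susceptible landrace at 35°C, though this is known from just one accession with one isolate.

Bring intact living kernels of each donor and a susceptible check to 25% moisture. Add about 350,000 spores per gram of a local toxigenic isolate. Incubate three 10 g flasks per entry at each temperature for five days. Measure toxin, since sporulation can stay low while resistance fails. Choose your parents from those that remain low at 35°C while the check remains high.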